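An intervention meant to abolish something may only turn it down. That links two things I have been reading.

Speech researchers can set software to remove the natural variation in vowels played back to a speaker. Much of it nevertheless reaches the headphones, probably because tracking and filtering are imperfect. Only measuring the actual output reveals how much was removed.

Reporter designers change one supposedly indispensable splice-site base and expect dark cells. Many still fluoresce, probably helped by strong flanking sequence and high plasmid numbers. A second change is needed. In both fields, the intended zero is far from zero.

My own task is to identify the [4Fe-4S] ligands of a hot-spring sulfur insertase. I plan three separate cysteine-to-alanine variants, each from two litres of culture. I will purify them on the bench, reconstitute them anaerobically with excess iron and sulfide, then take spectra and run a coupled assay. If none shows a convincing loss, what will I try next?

I too would be trusting a nominal knockout, whose remaining function could make an important part seem unnecessary. My substitution matches the software setting or the lone base change, and my excess reagents probably flatter it as surplus plasmid does. I might cross off correct ligands. For this enzyme, near-normal spectra and around two-thirds activity are entirely compatible with losing one.

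The speech case suggests measuring what I actually removed, although here the final sample alone would conceal the defect. I will therefore compare A410/A280 before reconstitution too, with air exposure matched, expecting singles at about half of wild type. The reporter suggests combining changes, so I will build every double and the triple and check their folding. After identical reconstitution, I will assay equal amounts within the linear range, looking for a steep fall in the doubles and almost nothing from the triple, my candidate negative control.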